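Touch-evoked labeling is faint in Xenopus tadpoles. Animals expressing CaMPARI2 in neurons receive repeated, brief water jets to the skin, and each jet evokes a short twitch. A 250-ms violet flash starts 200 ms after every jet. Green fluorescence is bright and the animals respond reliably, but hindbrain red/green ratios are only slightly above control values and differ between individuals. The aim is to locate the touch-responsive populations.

Red signal accumulates only when violet light overlaps with the indicator's calcium-dependent convertible state. After a short burst, that state can peak well after the movement, so a prompt flash may arrive too soon.

**Adjust timing before exposure.** Extra light also raises background conversion and leaves the mismatch in place. Begin with an onset 500-750 ms after the jet. This range comes from zebrafish escapes, and findings vary among laboratories, so it must be verified in tadpoles.

1. Name the regions expected to respond.
2. Assign about ten animals to each onset of 250, 500, 750 and 1,000 ms.
3. Hold irradiance constant, and give about 100 flashes of 250 ms, with jets roughly 45 s apart.
4. Add controls whose flashes stop as the jets start, and confirm similar twitch rates.
5. Convert each regional red/green ratio, R, to log2(R / median control R).
6. Adopt the onset with high enrichment and little scatter.

**Consider another readout.** If flashes alter the twitch, pERK staining may suit these animals better.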